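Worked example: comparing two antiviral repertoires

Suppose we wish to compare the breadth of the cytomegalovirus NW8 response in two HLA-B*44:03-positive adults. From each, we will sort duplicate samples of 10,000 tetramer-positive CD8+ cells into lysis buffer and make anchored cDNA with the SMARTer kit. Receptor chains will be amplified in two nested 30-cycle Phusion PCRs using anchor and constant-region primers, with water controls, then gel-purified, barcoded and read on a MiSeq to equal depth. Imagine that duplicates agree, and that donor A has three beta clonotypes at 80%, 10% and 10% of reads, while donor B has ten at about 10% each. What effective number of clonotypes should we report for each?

Anchored cDNA lets every beta chain be amplified with the same primers, avoiding the bias of V-specific primer mixtures. Sixty cycles could still distort proportions, but with 10,000 input cells and agreeing duplicates, random early amplification is not driving these large differences. Read fractions are therefore reasonable estimates of clonal abundance.

The inverse Simpson index, 1/Σp², gives the number of equally abundant clonotypes that would yield the same diversity. For donor A, it is 1/(0.64 + 0.01 + 0.01), or about 1.5. For donor B, it is 1/(10 × 0.01), or 10. Naming the index, we report **about 1.5 effective clonotypes for A and 10 for B**, a six- to sevenfold difference.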